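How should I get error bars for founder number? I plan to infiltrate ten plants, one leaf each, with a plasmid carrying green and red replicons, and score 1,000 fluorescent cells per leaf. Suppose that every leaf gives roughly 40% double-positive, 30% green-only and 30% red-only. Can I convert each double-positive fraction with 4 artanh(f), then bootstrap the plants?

Best answer: First look at the proportion built into that conversion. If a built-in value is wrong, the estimate shifts to compensate, and resampling cannot reveal it. Here each colour is taken to supply half the founders. Linked replicons can be far more lopsided, which depletes double-positives and can halve the estimate.

That would show up as unequal single-colour classes, though, and yours match in every leaf. Under the Poisson model, equal green-only and red-only counts mean equal founding shares, exactly the condition in which your formula holds.

So yes, with those counts, proceed. Each leaf gives about 1.7 founders per cell. Resample the ten plants a few thousand times, and report the central 95% of the means.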